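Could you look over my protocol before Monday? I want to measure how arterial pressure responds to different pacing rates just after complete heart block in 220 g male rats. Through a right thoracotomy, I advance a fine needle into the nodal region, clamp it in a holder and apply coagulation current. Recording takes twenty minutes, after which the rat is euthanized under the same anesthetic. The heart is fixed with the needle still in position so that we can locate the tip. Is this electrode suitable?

Your needle stays in place until after death, and that makes it a reasonable choice. The trouble with energized needles comes when they stick to myocardium and are pulled from a beating heart, opening a tear. For recovery surgery, that favors a polished 0.8 mm blunt tip resting between the fat pad and aorta. You have no withdrawal during life and need only twenty minutes of block, so go ahead as planned.

Record baseline pressure and ECG, then insert the needle, keeping clear of the aorta. Support the holder and cable so that nothing tugs on the heart. After applying current, confirm that P waves run independently of a slow, regular escape rhythm, and let pressure settle before pacing. Pause between rates to make sure that conduction has not returned.

Experience with needles varies from one laboratory to another, so check in your first few rats that the field stays dry and the block lasts through the recording.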